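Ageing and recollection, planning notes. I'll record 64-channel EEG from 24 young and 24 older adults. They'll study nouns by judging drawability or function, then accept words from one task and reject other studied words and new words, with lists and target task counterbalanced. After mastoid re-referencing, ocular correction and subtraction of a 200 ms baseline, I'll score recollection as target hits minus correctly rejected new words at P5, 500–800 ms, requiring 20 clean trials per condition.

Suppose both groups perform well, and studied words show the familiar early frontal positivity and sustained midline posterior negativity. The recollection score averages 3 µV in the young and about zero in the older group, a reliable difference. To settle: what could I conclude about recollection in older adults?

The score treats the voltage at P5 as a measure of one process, but an electrode sums everything active at the time. The early frontal effect, at roughly 300–500 ms, is largely over before the window opens. The sustained posterior negativity is not: it commonly begins around 600 ms, lasts beyond a second and spreads from the midline to lateral parietal sites. It could therefore occupy two thirds of the window, and these data already show that it is present.

The competing amplitudes are comparable. As rough estimates, the parietal positivity is 2–5 µV, while a midline negativity of 3–6 µV might contribute 1–3 µV at P5. A young score of 3 could be +4 combined with −1, and an older score of zero could be +3 with −3, or +1 with −1. Those alternatives imply nearly preserved and greatly reduced recollection signals respectively. The overlap cannot be assumed equal between groups, since negative-going retrieval effects are often prominent in older adults, and baseline subtraction cannot remove it.

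Timing adds a smaller bias. A delay of roughly 100 ms with age could move a third of the positivity outside the window. That alone would turn 3 µV into about 2 rather than zero, but it also pushes the positivity further into the negativity. Meanwhile, good exclusion performance argues against absent recollection, because words from both tasks should be similarly familiar.

The result would establish an age difference in net retrieval-related voltage at P5, but not that recollection is absent, or even reduced. The likeliest reading is that older adults recollect, with a possibly smaller positivity masked by the negativity. Compare the groups' time courses and scalp maps, use current source density to look for a left parietal focus distinct from the midline effect, and assess recollection behaviourally from target hits against false alarms to studied non-targets.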